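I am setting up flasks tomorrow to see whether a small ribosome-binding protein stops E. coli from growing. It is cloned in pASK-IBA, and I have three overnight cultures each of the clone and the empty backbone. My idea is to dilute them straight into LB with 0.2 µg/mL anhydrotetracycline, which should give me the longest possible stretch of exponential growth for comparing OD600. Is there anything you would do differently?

Yes, wait until OD600 0.5 to induce. Immediate induction can slow cells with just the backbone, even when the bare host tolerates it, and your protein's effect could disappear in that comparison. Arrest should still show after later induction.

At 0.5, split every flask, adding your dose to one portion and solvent to the other. Count two-hour doublings as log2(final OD / OD at splitting), and ask whether induction removes more from the clone. Support for this density is slim, so confirm that your two backbone curves overlap.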